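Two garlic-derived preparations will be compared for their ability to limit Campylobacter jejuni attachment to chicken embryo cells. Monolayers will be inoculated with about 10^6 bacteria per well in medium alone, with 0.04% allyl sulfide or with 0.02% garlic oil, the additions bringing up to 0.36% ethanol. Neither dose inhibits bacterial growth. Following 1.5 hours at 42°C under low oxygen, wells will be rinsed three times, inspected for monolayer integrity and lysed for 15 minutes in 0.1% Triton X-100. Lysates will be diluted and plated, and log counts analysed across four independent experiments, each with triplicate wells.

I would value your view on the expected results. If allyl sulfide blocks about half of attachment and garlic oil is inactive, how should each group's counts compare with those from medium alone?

On the straightforward reading, allyl sulfide should halve the recovered count, while garlic oil should leave it unchanged. Neither dose inhibits growth, and the monolayer inspection guards against mistaking lost host cells for reduced attachment.

The treated wells also receive ethanol that the medium-only wells lack, so a solvent effect could be credited to a compound. For that to matter, 0.36% ethanol, roughly 60 mM, would have to alter attachment substantially within 90 minutes. This is far below the several percent generally needed to damage bacteria, and within the range cultured cells usually tolerate for short exposures. It is unlikely to produce or conceal a twofold difference.

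The straightforward expectation therefore holds. Allyl sulfide wells should give about 50% of the medium-only count, a fall of 0.3 log10, and garlic oil wells should match medium alone within experimental scatter. For illustration, 20,000 CFU per control well would correspond to about 10,000 with allyl sulfide and 20,000 with garlic oil, with the four experiments serving as the statistical replicates.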